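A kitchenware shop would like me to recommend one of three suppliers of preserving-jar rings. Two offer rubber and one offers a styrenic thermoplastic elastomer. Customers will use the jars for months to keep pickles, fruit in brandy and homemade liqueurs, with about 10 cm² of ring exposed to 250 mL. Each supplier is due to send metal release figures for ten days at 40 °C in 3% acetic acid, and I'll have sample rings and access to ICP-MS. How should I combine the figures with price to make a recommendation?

Most people would cross off any ring that fails on the supplier's figures and buy the cheapest survivor. That could select the wrong ring for jars that will hold alcohol. Some elastomers release much more lead or nickel into 50% ethanol than into acid. For a styrenic material the gap in lead can exceed a hundredfold, and a rubber can fail on nickel in ethanol alone. Acid is still tougher on some formulations, and usually for zinc and aluminium, so your comparison needs both liquids.

1. Cut four pieces from each supplier's rings, two for 3% acetic acid and two for 50% ethanol. Submerge each in a polypropylene tube with 2 mL per cm², including the edges in the area. Take ring-free blanks of both liquids through the entire procedure.
2. Leave everything at 40 °C for ten days, even if the shop is in a hurry. A one-day soak can miss lead that later fails in ethanol.
3. Draw off the liquids, add ruthenium as internal standard, and dilute them tenfold using 3.5% nitric acid with 200 μg/L gold.
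4. Give the ethanol samples 90 minutes of sonication at 70 °C, and restore their volume with 3.5% nitric acid. Run all samples by ICP-MS and account for the dilution.
5. Inspect lead and nickel in the blanks and duplicates. Where blanks are elevated or pairs differ, identify the source and redo the test before ranking anyone.
6. For each ring and element, take the higher of the two liquids' results. Assuming the same release per area in the jar, multiply by (10 ÷ 250) ÷ 0.5, or 0.08.
7. Set these estimates against the benchmarks taken from plastics and metals, which in μg/kg are 10 for lead, 20 for nickel, 1,000 for aluminium and 5,000 for zinc.

Drop any supplier whose ring exceeds a benchmark, and recommend the best-priced ring among those that remain.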